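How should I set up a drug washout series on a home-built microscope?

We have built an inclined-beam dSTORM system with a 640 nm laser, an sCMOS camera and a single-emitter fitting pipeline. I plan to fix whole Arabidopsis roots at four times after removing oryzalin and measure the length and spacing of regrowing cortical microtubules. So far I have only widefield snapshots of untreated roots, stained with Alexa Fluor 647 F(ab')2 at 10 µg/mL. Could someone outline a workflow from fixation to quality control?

A dSTORM image is assembled from individual dye flashes, each located against whatever other light reaches the camera. Your inclined beam passes through the wall and excites autofluorescence and defocused label as well as the cortex. Because the dyes never all go dark, 10 µg/mL secondary can create enough glare and overlap to erase the filaments. Reducing it a hundredfold or more is your priority.

Optimize on untreated roots, since poor labeling could pass for short, regrowing microtubules.

1. Fix the roots and lightly digest their walls. Treat for 20 minutes with sodium borohydride at 1 mg/mL. Avoid freeze shattering, which can snap the filaments you want to measure.
2. Use about 1 µg/mL primary throughout.
3. Divide the roots among 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. For reference, 0.04 is a 1:50,000 dilution of 2 mg/mL stock. Incubate at 37°C for three hours, wash, and postfix.
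4. Mount in switching buffer with fiducial beads. Set the beam just short of the critical angle and acquire 20,000-30,000 frames at around 20 Hz, with each blink spanning two or three frames. Correct the drift.
5. Convert camera counts to photons and compute σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). N counts photons per event, b is background noise in photons per pixel, a is pixel size, and s is the standard deviation of the point spread function. Include the background term.
6. Select the best precision compatible with continuous filaments, likely at 0.04-0.1 µg/mL. Fog and colliding spots mean you should dilute more. Clean blinks with fragmented lines suggest too little label or damaged structure.
7. Align about 30 isolated, point-like clusters. Their full width at half maximum should be close to 2.35σ, around 40 nm in a good whole mount.

Then stain every time point identically. The evidence for this range is thin and labs disagree, so rely on steps 6 and 7 to validate it on your instrument.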